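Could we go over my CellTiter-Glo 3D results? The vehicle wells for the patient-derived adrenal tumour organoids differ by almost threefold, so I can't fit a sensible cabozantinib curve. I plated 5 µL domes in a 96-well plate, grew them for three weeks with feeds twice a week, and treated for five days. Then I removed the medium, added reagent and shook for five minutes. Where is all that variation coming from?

My best bet is that the wells already differed before treatment. Small domes are hard to seed evenly, and three weeks of growth magnifies the differences. Incomplete lysis may be adding to it.

- Organoids settle quickly, so strain out large clumps, keep the suspension cold, remix every few wells and reverse pipette. Better still, expand in bulk, plate similarly sized organoids and dose after two to four days.
- Five minutes of shaking alone is too short. Equilibrate the plate and reagent to room temperature, add reagent to an equal volume of medium, pipette to break up the domes, shake for five minutes, then wait 25 minutes before reading in white plates.
- Repeated aspiration can damage or remove domes, so use half medium changes and skip the final removal. If this is a pheochromocytoma, organoids may also form outside the dome from about week two and be aspirated, so check the surrounding floor and removed medium.
- Edge wells evaporate, so fill them with PBS and use the inner 60.

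To separate these, compare vehicle readings with any photographs and with plate position. Signal that tracks organoid area points to seeding or dome loss, similar wells reading differently suggest lysis, and a border pattern suggests evaporation.

Pretreatment images might let you normalise this run, but otherwise I'd repeat it. First try a vehicle plate, aiming for a CV below 20%. Then use four to six replicates per dose with matched DMSO, imaging every well wall to wall before dosing.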